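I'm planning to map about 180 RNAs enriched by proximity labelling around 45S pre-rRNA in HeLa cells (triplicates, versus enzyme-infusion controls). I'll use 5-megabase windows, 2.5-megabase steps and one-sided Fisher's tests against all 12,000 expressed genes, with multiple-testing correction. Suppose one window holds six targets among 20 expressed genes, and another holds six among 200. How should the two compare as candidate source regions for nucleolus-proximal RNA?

I'll begin with the background rate: 180 targets among 12,000 expressed genes is 1.5%. A window with 20 expressed genes should hold 0.3 targets by chance, so six is a 20-fold enrichment. A window with 200 should hold three, so six is only twofold. I estimate one-sided Fisher's probabilities of roughly 3 × 10⁻⁷ and 0.08, respectively.

My first worry is that expressed genes are unevenly spaced, so any list of 180 will pile up in gene-rich regions. That would matter if I ranked windows by raw counts or targets per megabase. But this test conditions on the number of expressed genes in each window, which accounts for even the tenfold density difference here. Uneven spacing readily explains the second window and cannot explain the first.

I also wonder whether the six targets are separate observations, since neighbouring annotations can share a readthrough transcript or ambiguously mapped reads. With roughly 1,200 windows, a conservative Bonferroni threshold is about 4 × 10⁻⁵. Five independent targets would still pass, whereas four would not, so it would take at least two redundant entries to lose significance by that standard. Nothing given suggests this, and a glance at the gene models would settle it. Overlapping windows do not invalidate that correction, although I would merge adjacent significant windows into one region.

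I would therefore call the six-of-20 window a strong candidate source region, with 30% of its expressed genes recovered and a Bonferroni-adjusted probability of roughly 0.0004. The six-of-200 window, at 3%, is compatible with chance even before correction. Its six RNAs may each be truly nucleolus-proximal, but they give no convincing evidence that their region is a preferential source.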